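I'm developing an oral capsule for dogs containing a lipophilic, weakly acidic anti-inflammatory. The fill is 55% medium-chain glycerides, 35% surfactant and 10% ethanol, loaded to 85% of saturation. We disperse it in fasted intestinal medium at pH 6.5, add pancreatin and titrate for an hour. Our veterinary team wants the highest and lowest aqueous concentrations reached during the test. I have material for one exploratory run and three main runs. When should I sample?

Sample just before adding pancreatin for the high value and about 5 minutes afterwards for the low value, using your exploratory run to refine the second time.

You might expect the oil to hold the drug until digestion frees it. However, fine droplets stay in the supernatant after benchtop centrifugation, so their drug counts as aqueous from the outset. Once digestion begins, much of it can move into a dense oil and some precipitate, then partly return. A 60-minute sample can therefore lie far above the minimum.

1. Run the pilot at your intended loading and enzyme activity. Sample during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. Add an earlier point if you need the exact minimum.
2. In each main run, take the high sample at the very end of dispersion.
3. Take the low sample at the pilot's minimum. Put every digestion sample straight into lipase inhibitor, or its composition will keep changing.
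4. Set aside an uncentrifuged portion of each sample. Spin the rest identically, for example at 9,800 g and 37 °C for 15 minutes. Withdraw supernatant without touching the drug-rich oil just above the pellet.
5. Assay both portions and calculate percent aqueous as 100 × aqueous concentration / total concentration, correcting for dilution by enzyme and titrant. Use absolute concentrations if you compare different loadings.
6. Check that the high sample is near the total and the low sample is well below it. If not, revisit the time course, because relabelling tubes cannot recover a missed extreme.

This timing rests on limited evidence from one acid and its salts, so the pilot matters for your drug, especially if you move to a fed medium. Tell the team that these values include drug in droplets and micelles and need not predict absorption.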